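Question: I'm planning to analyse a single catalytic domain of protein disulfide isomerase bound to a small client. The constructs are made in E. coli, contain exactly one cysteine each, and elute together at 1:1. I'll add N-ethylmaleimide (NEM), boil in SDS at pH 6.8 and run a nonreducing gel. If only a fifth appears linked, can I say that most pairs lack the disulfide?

Best answer: You're reading a breakable bond after a harsh preparation, and any reactive neighbour left in a sample can erase such a bond before measurement. With the natural two-cysteine active site, the resolving cysteine seems to avoid NEM by being buried, and then undoes the link during unfolding. That gives a result much like the one you describe.

But count your cysteines. A linked pair uses both to make its disulfide, leaving no third to attack from within. The hidden resolving thiol doesn't exist in your constructs.

You can therefore take about a fifth as the linked fraction. Use the standard 20 mM NEM for ten minutes at room temperature, and quantify against an equally loaded reduced lane.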